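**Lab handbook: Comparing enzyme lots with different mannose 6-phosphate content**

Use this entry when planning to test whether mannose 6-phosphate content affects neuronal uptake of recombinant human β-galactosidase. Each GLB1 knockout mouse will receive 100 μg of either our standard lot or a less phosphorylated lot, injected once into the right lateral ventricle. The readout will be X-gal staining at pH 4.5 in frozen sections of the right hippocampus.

Blue product forms wherever enough active enzyme has accumulated by harvest. At 3 and 24 hours it surrounds vessel-like structures, while hippocampal neurons stain at 48 hours. A next-day comparison could therefore make both lots look ineffective.

1. **Provisionally book a 48-hour harvest.** Rapid uptake in cultured fibroblasts does not predict when neurons will stain.
2. **Pilot each lot in two or three knockouts per time, at 24 and 48 hours.** The timing is based only on visual inspection, and it may shift with phosphorylation.
3. **Stain in one batch with a neuronal marker.** This keeps development equal and verifies cell identity.
4. **Include wild-type and untreated knockout sections.** These show that the stain works and reveal background. If only the wild type turns blue, inspect the cannula and enzyme.
5. **If only vessels stain at both times, try 72 to 96 hours.** Enzyme has reached the tissue, although longer waits are unproven.
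6. **Compare lots at one shared time.** Otherwise, timing confounds uptake. Keep 24 hours if neurons already stain then with both lots. If they need 48 hours, harvest both groups at 48.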